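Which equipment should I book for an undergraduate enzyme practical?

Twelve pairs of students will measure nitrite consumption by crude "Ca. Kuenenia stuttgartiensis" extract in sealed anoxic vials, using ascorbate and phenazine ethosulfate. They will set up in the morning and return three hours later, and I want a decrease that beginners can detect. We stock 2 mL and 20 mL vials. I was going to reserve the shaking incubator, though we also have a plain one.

Shaking would shrink the decrease your students are looking for, as this extract consumes nitrite faster when left standing. Ample headspace does help, so have each pair put just 0.3 mL of reaction into the larger vial.

Use 20 µg of protein per mL, start with 0.5 mM nitrite, and include a blank without extract. In the dark at 30 °C, the unshaken reaction runs steadily for four hours, which covers your three-hour gap. Book the plain incubator and set out the 20 mL vials.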